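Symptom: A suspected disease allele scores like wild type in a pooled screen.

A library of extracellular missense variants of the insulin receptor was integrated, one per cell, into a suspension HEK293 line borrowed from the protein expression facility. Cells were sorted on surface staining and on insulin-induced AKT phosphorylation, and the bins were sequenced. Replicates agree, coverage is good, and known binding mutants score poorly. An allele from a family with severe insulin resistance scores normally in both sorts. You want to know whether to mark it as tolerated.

**Possible cause:** Cells used for protein production can display a faulty receptor and signal through it normally. Both sorts share that host, so neither their agreement nor deeper sequencing excludes this. Binding mutants can fail in any host and offer no reassurance.

**Remedy:** Treat all wild-type-like scores as provisional.

1. Retest those variants in an insulin-responsive host, such as a liver-derived line, and an unrelated non-production line. Begin with changes at glycosylation sites, cysteines and buried residues.
2. Keep constructs, stimulation and sorting consistent, including the surface stain.
3. Include wild type, empty vector, benign variants, a binding mutant and, if available, a mild folding mutant. Accept no normal calls from a host that passes the folding mutant.
4. Scale scores within each host as (variant − empty vector)/(wild type − empty vector), and set cutoffs from its controls.
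5. Mark variants tolerated only if both new hosts pass them, and damaging if both fail them. Leave others unresolved.

**Limits:** Evidence for such masking is sparse, and better folding is an untested explanation. Comparing your matched screens will show whether your library is affected.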